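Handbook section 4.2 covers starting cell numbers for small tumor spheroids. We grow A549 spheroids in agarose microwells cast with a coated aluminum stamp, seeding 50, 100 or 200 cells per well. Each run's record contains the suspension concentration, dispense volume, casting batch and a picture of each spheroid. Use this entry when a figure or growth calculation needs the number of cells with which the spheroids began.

Treat the seeded number as an upper bound until you have seen that the walls are clear. Lifting the stamp can roughen the gel, and rough agarose snags cells even though they cannot adhere to it. Coating or polishing the stamp is no guarantee against this.

1. Keep the suspension stirred and count the cells in about ten test dispenses. Actual delivery can differ from the calculated dose.
2. Define a starting time and keep it constant. Do not postpone it in the hope that the walls will empty, because most trapped cells stay put for days.
3. At that time, image several wells from every casting batch, focusing from rim to bottom, and count all cells outside the aggregate. This step matters most, since a spheroid can look perfect while many cells sit above its focal plane. Fluorescent labeling in spare wells makes them easier to find.
4. Subtract the outside count from the delivered count to get the starting number. Divide the result by the delivered count to get the collected fraction. If essentially nothing lies outside, use the delivered count.
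5. Count nuclei in a few early aggregates as an independent check, before division inflates the total.
6. Record seeded and measured numbers separately, with standard deviation, number of wells and time, so readers can distinguish them. For unchecked runs, state that incorporation was not measured. Losses may be a tenth to a half, but that range is poorly established and must not serve as a correction.
7. If losses are large or erratic, consider shaping wells with air, which avoids demolding. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate. Center a flat-tipped needle with a 260 µm bore 3 mm above the liquid, and blow filtered 25 °C air at about 10 L/min for 30 seconds.
8. Adjust flow and height together, because a weak, distant jet leaves no proper cavity and a strong, close one makes the liquid oscillate.
9. Image settling in the new wells. Expect it to take minutes, although cell lines may differ. Lingering cells suggest surface defects.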